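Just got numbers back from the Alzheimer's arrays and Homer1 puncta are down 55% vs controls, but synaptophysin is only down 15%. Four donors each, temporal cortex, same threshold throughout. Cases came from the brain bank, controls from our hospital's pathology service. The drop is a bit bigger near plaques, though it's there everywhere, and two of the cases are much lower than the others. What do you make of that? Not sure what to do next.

My first suspicion is a difference in tissue handling, because diagnosis and tissue source are completely confounded. Find out whether your controls are surgical specimens, since a clone that works on surgical arrays can fail almost completely on autopsy arrays even though its target remains. Some loss is probably real, and the extra drop near plaques fits that, but I wouldn't trust the 55% yet.

Longer fixation can mask Homer1, and postmortem delay can degrade or redistribute postsynaptic proteins, while synaptophysin is comparatively robust. Get the postmortem interval, fixative, fixation time, tissue pH and any freezing history for all eight donors, and plot Homer1 density against each. If your two lowest cases had the longest delay or fixation, that's a strong lead. Check their Braak stage too, since they may simply have worse disease.

The shared threshold could be amplifying the problem, because dimmer puncta drop out of the count. In your existing images, compare punctum intensity with background for each donor, then recount over a range of thresholds and with one rule based on local background. Keep only puncta spanning at least two consecutive sections. If the gap shrinks substantially, much of it is detection. Fewer puncta of normal brightness would favor real loss. Your antibody may be fine, but check that the drop holds with a second Homer1 clone, ideally against another epitope.

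It's also possible that postsynaptic sites lose Homer1 while terminals survive. To test this, stain spare ribbons from all eight donors together for Homer1, PSD-95, synaptophysin and VGLUT1, sampling neuropil in the same layer. For PSD-95, start with clone K28/77 throughout, because the common K28/43 can barely label autopsy arrays and could falsely confirm synapse loss. VGLUT1 is the fairer comparison, since synaptophysin also labels inhibitory terminals. If PSD-95 and VGLUT1 pairs persist without Homer1, the synapses are still there. On a parallel ribbon, try antigen retrieval, starting with pH 6 citrate at 95 °C for ten minutes. Recovery mainly in the cases points to masking.

The decisive fix is controls from the same bank, matched for age, postmortem interval and fixation, so request those now. If none are available, report density near plaques relative to distant neuropil within each case, where handling is identical. Either way, use donors as your sample size and treat four per group as preliminary.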